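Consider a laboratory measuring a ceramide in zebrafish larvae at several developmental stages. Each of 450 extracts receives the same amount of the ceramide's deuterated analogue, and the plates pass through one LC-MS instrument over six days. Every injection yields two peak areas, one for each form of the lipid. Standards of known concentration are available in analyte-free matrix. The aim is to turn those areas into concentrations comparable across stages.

Each peak area is approximately concentration times a response factor. With the labelled concentration fixed, dividing the analyte area by the labelled area gives

R = a + b(t)C,

where C is analyte concentration, a is background, and b(t) is proportional to the ratio of the two response factors at time t. Division cancels only changes that both forms share proportionally. In practice b can still vary, notably for sphingolipids, for reasons not established.

Applying a curve from time t₀, with background steady, gives

estimated C = (R − a)/b(t₀) = C × b(t)/b(t₀).

Thus a slope that rises by a quarter inflates the estimate by a quarter, whatever r² was. Pooling curves merely substitutes another constant denominator, so the time dependence survives.

For gradual drift, the multiplier approaches one as t₀ approaches t. Therefore, run evenly spaced calibration series, at least one per plate, fit each with 1/C weights, and evaluate (R − a)/b using the acceptable series nearest each injection.

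Randomise stages so that residual error favours none. Finally, test the correction with about six pooled extracts per plate. Their true concentration is constant, so their estimates should neither trend nor step.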